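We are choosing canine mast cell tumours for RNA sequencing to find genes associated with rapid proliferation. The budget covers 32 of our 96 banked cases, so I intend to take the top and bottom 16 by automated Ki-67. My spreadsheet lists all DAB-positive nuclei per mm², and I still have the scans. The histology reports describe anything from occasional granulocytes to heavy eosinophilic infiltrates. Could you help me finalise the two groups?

Your top 16 could be partly a selection for inflammation. Granulocytes commonly pick up a little nonspecific DAB and get counted, even in a per-area score. You might then pay to discover eosinophil genes.

1. Return to the scans and measure average DAB at the centre of every nucleus within the tumour.
2. Keep nuclei with optical density above about 0.56, where OD = log10(255/value). Programs differ, so adjust this on your most infiltrated cases until identifiable granulocytes fail and distinctly labelled mast cells pass. Check that it holds across staining protocols and scanners.
3. Rank cases by these dark nuclei per mm² of tumour.
4. Flag cases in which inflammatory cells exceed 10% of tumour cell numbers, as even their new ranks are doubtful.
5. Choose the extremes, confirming each by overlay and manual count. Look at the paler nuclei in the low group too, because the cutoff misses some real proliferation.

Run the expression comparison with and without any flagged cases you select. Dark staining probably favours tumour cells, but you would need co-labelling for KIT and Ki-67 to establish that.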